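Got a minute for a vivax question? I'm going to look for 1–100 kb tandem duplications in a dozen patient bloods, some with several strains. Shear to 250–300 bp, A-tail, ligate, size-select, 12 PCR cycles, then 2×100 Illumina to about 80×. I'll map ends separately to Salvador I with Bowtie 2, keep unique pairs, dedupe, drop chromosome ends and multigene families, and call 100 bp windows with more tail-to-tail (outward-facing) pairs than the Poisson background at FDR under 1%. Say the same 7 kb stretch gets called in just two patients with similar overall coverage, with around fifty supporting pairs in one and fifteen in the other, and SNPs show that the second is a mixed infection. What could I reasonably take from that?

The useful starting point is the yield expected from one duplication junction. At 80× with 200 sequenced bases per pair, about 0.4 fragments start at each base. For both reads to map cleanly, the junction must fall in or very near the unsequenced gap of 50–100 bp. One extra copy in every parasite therefore gives roughly 20–40 outward-facing pairs, somewhat more if reads tolerate a little overhang. This assumes that 80× is parasite coverage after human reads are removed. Fifty pairs fits one or two extra copies, while fifteen is about half the yield of one.

Library chimeras or mismapping could also produce outward pairs. However, A-tailing suppresses fragment joining, deduplication removes amplified repeats, and random chimeras would hardly link the same two sites 7 kb apart fifteen times. A reference error or common repeat should appear in most of the twelve patients. Neither is likely if the ends form two tight clusters absent from the other ten.

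The larger uncertainty is treating counts as strain proportions. Support scales with the carrier fraction, the number of extra copies and the gap length. Inserts of 250 versus 300 bp could alone change it nearly twofold at equal coverage, and fifteen carries a counting error of about four. A threefold difference is thus suggestive, but does not establish a 30% carrier fraction.

The reasonable reading is a real tandem duplication in both infections, probably in most or all parasites in the first and only a subset in the mixed one. Normalising to ordinary pairs spanning nearby positions would correct for insert size. Depth across the 7 kb should be about twice that of the flanks in the first patient (three times for a triplication) and roughly 1.3–1.5 times in the second, which can be compared with SNP-derived strain proportions. Junction PCR and sequencing would confirm the structure and show whether the breakpoints are shared.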